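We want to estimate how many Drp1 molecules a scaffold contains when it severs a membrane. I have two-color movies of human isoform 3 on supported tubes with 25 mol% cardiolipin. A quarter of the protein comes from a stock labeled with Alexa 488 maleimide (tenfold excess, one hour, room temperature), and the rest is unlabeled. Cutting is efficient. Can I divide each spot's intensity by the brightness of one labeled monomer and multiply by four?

Hold off on counting until you have shown that the labeled protein, on its own, binds membranes and is stimulated by them. Multiplying by four assumes that it enters working scaffolds as readily as unlabeled Drp1. Your labeling conditions essentially eliminate lipid-stimulated GTPase activity and may destroy binding, so the counts could be far too low. Efficient cutting may reflect only the unlabeled majority.

First, make alternatives: mEGFP at either end, or cysteines labeled with BODIPY-FL iodoacetamide. Inspect each for solubility and aggregation. GFP can cost over half the activity. BODIPY can spare stimulated activity but raises the basal rate, perhaps by aggregation, and is unproven for severing. Reports on these probes are mixed, so compare them at your own bench.

Second, run each probe, your Alexa stock and wild type in separate malachite green assays. Use 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Measure phosphate release with and without 100 µM lipid as 100 nm liposomes of 25:75 cardiolipin:DOPC. Discard probes whose stimulated-to-basal ratio is near one, and compare absolute rates as well.

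Third, give each probe ten minutes alone on tubes, wash, and look for retained fluorescence.

Fourth, record new movies with a probe that passes both tests. A workable, though unoptimized, mixture is 0.5 µM each of C-terminal fusion and unlabeled Drp1, in that buffer with 1 mM GTP at 25 °C.

Fifth, score the fraction of tubes cut in the lipid channel against unlabeled Drp1 at matched radii. Reduce the probe's share if it falls short, after confirming at least about 20 mol% cardiolipin and radii below 200 nm.

Finally, recalibrate brightness and divide the probe count by its new fraction. Report the totals as estimates that still assume equal incorporation.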